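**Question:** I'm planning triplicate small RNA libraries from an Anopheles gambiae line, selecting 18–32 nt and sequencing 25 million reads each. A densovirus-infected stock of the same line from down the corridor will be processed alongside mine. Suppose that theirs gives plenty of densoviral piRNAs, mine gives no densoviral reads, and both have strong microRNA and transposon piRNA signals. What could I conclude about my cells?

**Best answer:** Everything you would be counting is something the cells make in response to a virus. Evidence of that kind undercounts, because a condition can exist without provoking the response used to recognise it.

Fungal spores offer an example. Zinc can keep chytrid spores alive in a metal-binding inhibitor without letting them grow, so anyone scoring growth during exposure takes survivors for dead.

In your design, infection is the hidden state and small RNA production is the outward sign. The host RNAs show that library preparation worked, and your neighbours' sample shows that the mapping works. Neither shows that your cells would process the virus, so calling them uninfected could be a false negative.

Densovirus can persist with essentially no viral small RNAs in one stock while giving abundant piRNAs in another of the same line. The producing stock may have integrated viral sequence, though that is unproven. You could therefore write only "undetermined; no viral small RNAs detected". To go further, save some total RNA and run random-primed RT-PCR for two viral regions and a host gene. A confirmed positive means that your cells are infected, however empty the libraries are.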